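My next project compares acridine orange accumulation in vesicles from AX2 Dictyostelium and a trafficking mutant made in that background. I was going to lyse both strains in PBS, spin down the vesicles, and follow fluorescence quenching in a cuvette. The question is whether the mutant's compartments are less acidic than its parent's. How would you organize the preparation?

Isolate both strains in low-salt sucrose: 20 mM HEPES/Tris pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol. Use fast differential spins at 4 °C. This has a record of giving mildly acidic vesicles, though no direct comparison with saline underlies it.

PBS far exceeds the roughly 25 mM monovalent ions above which AX2 vesicles clump and lose acidity during isolation. A weakened parental signal could hide your phenotype, and you cannot depend on ATP to bring it back.

Because laboratories get differing results, check first. Divide three batches of FITC-dextran-loaded parental cells between the two buffers, with osmolarity, pH and timing matched. Examine clumping, wash, and immediately measure pH in low-salt buffer with and without 1 mM ATP. Run a 2 µM nigericin control for each preparation.

If neither is more acidic than its control, troubleshoot. PBS can stay if it gives equally dispersed, acidic vesicles. If it consistently increases pH or clumping, make the strain comparison in sucrose.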